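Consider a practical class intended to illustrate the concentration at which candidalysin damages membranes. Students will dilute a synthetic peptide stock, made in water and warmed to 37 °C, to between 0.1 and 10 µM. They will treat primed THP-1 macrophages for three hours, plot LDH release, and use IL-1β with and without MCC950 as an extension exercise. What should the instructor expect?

The horizontal axis of each plot assumes that a hydrophobic solid has dissolved completely. Where it hasn't, nominal concentrations overstate the free dose, and the leftover solid may set off responses unrelated to the molecule's own action.

The class's LDH curves may therefore sit too far right, perhaps tenfold. Engulfed peptide may also activate NLRP3, so students could leave with both an inflated damaging concentration and a doubtful mechanism.

Water can leave candidalysin largely as 2–10 µm particles that survive warming and dilution, and these probably account for the MCC950 sensitivity. Because this is not every laboratory's experience, the instructor should rehearse with two stocks. The second is made by dissolving dry peptide in neat DMSO at 1 mM, and all wells are matched at 1% DMSO. Both dilution series are inspected at 200× and assayed, with extra points at 1 µM and below. If only the water series contains particles, acts weakly and responds to MCC950, the class should use the DMSO stock, and leave NLRP3 out of the model answer.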